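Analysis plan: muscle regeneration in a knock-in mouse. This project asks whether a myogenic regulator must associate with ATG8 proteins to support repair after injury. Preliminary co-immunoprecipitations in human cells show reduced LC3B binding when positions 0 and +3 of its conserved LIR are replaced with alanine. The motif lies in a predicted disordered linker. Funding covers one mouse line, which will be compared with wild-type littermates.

The allele will be chosen only after two candidates have been tested against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. One is the existing substitution. The other will lack the core and C-terminal flank, initially −1 through +8, with boundaries refined by conservation and modeling. Substitutions can remove LC3B binding yet spare enough other interactions to preserve function, which would make normal regeneration uninterpretable.

Each FLAG-tagged candidate and wild type will be co-expressed with each GFP-tagged paralog or GFP alone. Endogenous p62 recovery will verify the baits. Binding will be calculated as eluted FLAG / (input FLAG × eluted GFP), relative to wild type.

An acceptable allele must show a large, repeatable loss for every paralog bound by wild type, with unchanged abundance, localization, turnover and DNA binding. If both pass, we will use the substitution. If neither passes, we will revisit the boundaries or seek another site.

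Because the deletion strategy rests on a single protein, myoblast rescue with both candidates and individual paralog knockdowns will precede animal work.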